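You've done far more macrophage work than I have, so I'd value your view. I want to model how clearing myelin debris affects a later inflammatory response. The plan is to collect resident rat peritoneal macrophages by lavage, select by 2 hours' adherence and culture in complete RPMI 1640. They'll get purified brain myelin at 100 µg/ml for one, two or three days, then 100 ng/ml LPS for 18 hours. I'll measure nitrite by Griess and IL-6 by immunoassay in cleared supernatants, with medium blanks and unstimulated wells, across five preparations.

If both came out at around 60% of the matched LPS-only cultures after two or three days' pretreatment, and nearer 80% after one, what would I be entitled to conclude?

My first question is whether less product could simply mean fewer cells, since both readings fall together. That would require losing roughly 40% of the macrophages relative to cultures of the same age. Macrophages are well equipped to ingest myelin, and 100 µg/ml for a few days is an ordinary load that generally leaves them foamy and alive. Loss on that scale would usually be visible as a thinned monolayer, too. I think it unlikely, although a live-cell count at harvest would let me express secretion per cell.

Next I wonder whether leftover myelin could soak up LPS or disturb the assays. That should be at least as strong after one day, when the most myelin remains outside the cells, yet suppression grows with longer pretreatment. Also, 100 ng/ml is a generous LPS dose, so most of it would probably have to disappear. Clearing the supernatants deals with turbidity, and two unrelated detection chemistries are unlikely to be biased equally. The timing fits a cellular change that develops as myelin is ingested and processed.

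I also consider endotoxin in the myelin, which could induce tolerance. A substantial dose should initially provoke some nitrite or IL-6, so I would look at the myelin-treated wells that receive no LPS. If they are quiet and the myelin was prepared cleanly, trace contamination remains possible, but I have no reason to favour it.

I would conclude that myelin pretreatment dampens the subsequent LPS-induced nitric oxide and IL-6 output of resident rat peritoneal macrophages, by about 20% after one day and 40% after two or three. Reduced responsiveness of living cells is the likeliest reading. I would stop short of claiming a particular pathway, an effect unique to myelin among ingested particles, or a general anti-inflammatory state in brain macrophages, because these measurements don't address those questions.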